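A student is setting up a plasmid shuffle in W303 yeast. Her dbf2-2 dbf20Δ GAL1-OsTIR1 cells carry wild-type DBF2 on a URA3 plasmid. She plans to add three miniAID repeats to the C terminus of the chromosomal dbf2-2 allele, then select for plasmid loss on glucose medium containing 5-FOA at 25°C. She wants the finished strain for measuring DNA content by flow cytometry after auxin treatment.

**What should she expect on 5-FOA?**

Correctly tagged cells should not grow. The plasmid hides the defect during construction, but losing it leaves tagged Dbf2-2 as the sole source of an essential activity. That is lethal without auxin or OsTIR1 induction. Rare survivors may carry suppressors or a repaired allele.

**Would a single repeat solve this, and what should she do?**

It would not, because one repeat is also lethal. She should introduce the dominant CDC14-TAB6-1 allele first and sequence it. It loosens Cdc14's nucleolar anchoring, reducing the need for Dbf2. She can then tag with 3×miniAID, remove the plasmid at 25°C, and confirm the tag and temperature-sensitive mutations.

**Is the rescued strain still useful for depletion?**

Yes, because the bypass is partial. At 30°C, it should grow on YPD and on 2% raffinose with 1% galactose, but fail when the latter contains 0.1–0.25 mM indoleacetic acid. She should confirm depletion by western blot and use bypass-carrying controls. Depleted cells can rebud, so she should not assume uniform DNA content.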